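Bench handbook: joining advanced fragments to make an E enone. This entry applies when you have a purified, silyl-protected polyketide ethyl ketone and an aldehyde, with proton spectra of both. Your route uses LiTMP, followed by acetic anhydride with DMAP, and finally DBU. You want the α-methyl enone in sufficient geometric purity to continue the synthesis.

1. Stir the ketone with LiTMP (2 equivalents) at −78 °C for 30 minutes. Use an internal probe, since enolization temperature can determine alkene geometry.
2. Allow 20 minutes at −50 °C, which normally suffices. Above −30 °C, expect about one-quarter Z eventually.
3. Add aldehyde at −78 °C, then work up, acetylate and eliminate. Recooling and DBU cannot be trusted to correct earlier warming.
4. Integrate the crude enone's β-vinyl resonances. Pilot unfamiliar ketones this far, because the temperature limits rest on few examples.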